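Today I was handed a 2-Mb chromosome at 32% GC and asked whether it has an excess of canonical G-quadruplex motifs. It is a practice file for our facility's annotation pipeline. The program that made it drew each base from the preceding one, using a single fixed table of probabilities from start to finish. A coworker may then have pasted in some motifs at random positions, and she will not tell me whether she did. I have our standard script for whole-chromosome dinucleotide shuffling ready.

One probability table generated the entire background, and that settles my choice. In a natural low-GC genome, I would shuffle within 1-kb windows, because long G-rich patches breed chance motifs and a global shuffle erases them. This generator has no regional differences to preserve, so the standard script is appropriate.

I will run 1,000 whole-chromosome shuffles, scan both strands the same way throughout, and take p as (1 + shuffles with at least my observed count)/1,001. If the count stands clearly above them, I will report an excess.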